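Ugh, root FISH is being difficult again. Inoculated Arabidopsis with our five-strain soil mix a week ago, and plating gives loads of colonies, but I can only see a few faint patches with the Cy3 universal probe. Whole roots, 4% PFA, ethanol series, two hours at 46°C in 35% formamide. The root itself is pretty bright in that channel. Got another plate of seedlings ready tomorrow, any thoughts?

My best bet is that root autofluorescence is hiding the bacteria. For tomorrow, switch to a Cy5 version of the probe if you can get one, since roots are usually much darker in far-red. Otherwise, use thin confocal sections with a narrow Cy3 emission window, and an uninoculated root to judge background.

There are three other likely contributors:

- Cells may be washing off during fixation and the ethanol series. Compare a fresh root with a processed one using a DNA stain such as SYTO 9. If the bacteria disappear, skip the series, exchange liquids gently in one dish and handle seedlings by the cotyledons.
- Some strains may be impermeable after PFA, particularly Bacillus or actinobacteria. Try 10 mg/ml lysozyme for 10 to 20 minutes at 37°C, or fix some roots in 50% ethanol. Keep an undigested set, as lysozyme can damage the Gram-negatives.
- The signal may simply be weak, because established colonizers can have few ribosomes. EUB338 normally works at 35% formamide, but try 20% for three to four hours, with the wash salt adjusted to match.

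The most useful control is to spot each of the five cultures on a slide and process them alongside the roots. If all are bright, look to background, cell loss or low activity on the root. If only some are dark, suspect permeability or probe mismatch, and if all are dim, check the probe and buffers.

Search around root hairs and lateral root junctions, since colonization is patchy and plating pools the whole root. Save some fixed seedlings in 1:1 PBS and ethanol at -20°C too, so you can try double-labeled probes or HCR-FISH without growing another plate.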